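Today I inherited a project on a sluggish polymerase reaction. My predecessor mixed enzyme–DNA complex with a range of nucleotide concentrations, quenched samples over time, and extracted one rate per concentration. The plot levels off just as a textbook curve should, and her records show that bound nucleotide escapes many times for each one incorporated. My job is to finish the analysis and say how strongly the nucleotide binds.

I am tempted to read Kd off the plot, since binding has time to equilibrate. But that also requires nucleotide to do nothing except fill one site. If a second molecule attaches weakly and hastens chemistry, I could see an equally smooth curve with a midpoint severalfold, even tenfold, too high. Evidence for that mechanism is narrow and indirect, so I will treat it as something to test.

Above all, I need a signal for binding itself. A fingers-domain fluorophore should serve if it leaves activity and fidelity intact, although incorrect incoming nucleotides often give no usable response. With surplus dideoxy-terminated DNA stopping the reaction, I will titrate from very low nucleotide concentrations and fit the corrected fluorescence for the net Kd.

Next I will cross-check that value against stopped-flow binding and trapped release, then rerun the binding series with a normal primer in case termination distorts it. Everything goes into one global fit with matched quench data. Only an unexplained gap earns an activation step. If I cannot measure binding, I will report a Km.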